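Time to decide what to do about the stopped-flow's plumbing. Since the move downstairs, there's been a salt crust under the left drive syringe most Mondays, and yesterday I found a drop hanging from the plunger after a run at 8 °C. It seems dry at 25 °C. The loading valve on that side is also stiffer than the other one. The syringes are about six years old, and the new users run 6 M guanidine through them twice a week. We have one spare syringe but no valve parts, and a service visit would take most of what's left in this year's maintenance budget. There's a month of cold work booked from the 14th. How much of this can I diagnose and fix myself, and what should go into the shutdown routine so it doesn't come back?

I can probably fix this myself. A worn plunger seal shrinking in the cold fits the leak, and dried guanidine probably explains the stiff valve.

I'll flush with lukewarm water, working the valve gently, then fit the spare syringe. Next comes the manual's pressure test on both sides, at 25 °C and after 30 minutes at 8 °C. A wet plunger means a bad seal, while one that creeps but stays dry points to a valve or fitting. I'll order another syringe now, plus a valve if it stays stiff, and book service only if leaks persist.

Every shutdown gets five syringefuls of water per side through all valve positions, a wipe of the plungers and a return to room temperature. Guanidine never stays in overnight.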